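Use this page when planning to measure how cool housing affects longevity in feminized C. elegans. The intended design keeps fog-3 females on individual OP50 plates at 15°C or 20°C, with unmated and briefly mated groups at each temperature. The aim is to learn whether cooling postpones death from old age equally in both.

Adding 10% spare animals assumes that nearly all die of old age. Among fog-2 females at 20°C, however, over half rupture at the vulva if unmated, and about half die from internal hatching if briefly mated.

1. Draft numbers as required deaths divided by 0.40–0.45, to cover comparable losses.
2. Track about 30 animals per condition for life, because rates vary by laboratory and may change with mutation or temperature.
3. Substitute each condition's observed fraction of old-age deaths, and round the cohort up generously to cover sampling error.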